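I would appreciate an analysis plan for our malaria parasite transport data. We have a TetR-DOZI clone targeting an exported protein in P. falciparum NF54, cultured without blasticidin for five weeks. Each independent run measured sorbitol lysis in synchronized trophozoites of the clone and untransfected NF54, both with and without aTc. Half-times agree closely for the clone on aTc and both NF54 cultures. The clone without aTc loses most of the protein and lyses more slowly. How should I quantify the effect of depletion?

The usual approach divides activity without aTc by activity with it, and its weakness is that any defect already present on aTc cancels out. That matters when tagging, incomplete rescue or selection leaves a clone less permeable than its parent. Your clone on aTc matches untransfected NF54 in the same runs, so it is a sound reference, and you can go ahead with the ordinary comparison.

1. Obtain the half-time from every lysis curve using the same fitting procedure. Average technical replicates so that each independent run supplies one value per condition.

2. Convert each half-time to a permeability measure, P = 1/half-time. Slower lysis then corresponds to a lower value.

3. Within each run, calculate W = P(clone without aTc)/P(clone with aTc). This is the same as dividing the half-time with aTc by the half-time without it.

4. Take the logarithm of each W, calculate the mean and its 95% confidence interval using the t distribution, and transform back. This preserves the pairing of cultures assayed on the same day.

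5. Report W as the fraction of permeability remaining, and 100 × (1 − W) as the percentage lost. An interval for W lying wholly below one supports a contribution by the protein.

6. Plot the absolute values for all four conditions you already have, alongside your measurement of protein depletion. Readers will see that the clone starts at the parental level and that aTc alone does not alter lysis.

Describe the result as the effect of this degree of depletion. Some protein remains after withdrawal, so complete loss could have a larger effect, and the remaining permeability need not be independent of your protein. You do not need a tag-only line or an aTc titration to answer the question you asked.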